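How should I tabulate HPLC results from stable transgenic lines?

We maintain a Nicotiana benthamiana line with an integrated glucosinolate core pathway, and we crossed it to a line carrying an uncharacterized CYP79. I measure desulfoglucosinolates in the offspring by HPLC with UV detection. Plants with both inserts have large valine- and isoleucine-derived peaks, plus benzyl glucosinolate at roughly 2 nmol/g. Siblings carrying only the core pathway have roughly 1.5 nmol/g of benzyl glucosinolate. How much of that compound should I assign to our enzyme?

Assign it a range of 0.5–2 nmol/g. The rule is max(0, M − B) through M, with M the mean for plants carrying both inserts and B the sibling mean. Sampling error comes on top, and the rule presumes that your enzyme does not increase the plant's own output.

Quoting only 0.5 treats the siblings like a solvent blank. Their peak is a metabolic product, probably made from host oximes, and it can vanish once an active CYP79 shares the pathway. Stable integration and UV detection offer no protection against that, and neither does growing more siblings.

To learn more, cross the same core line to one expressing an active CYP79 that leaves phenylalanine alone, such as CYP79D2. Match the copy number and zygosity of the core insert, just as you would match strain doses in an infiltration. Grow all three genotypes together and integrate every product peak in each. Publish those concentrations without subtraction, with your UV detection limits.

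Then look at the two reference genotypes. If CYP79D2 plants have less benzyl glucosinolate than core-only plants, the background is not fixed. Subtraction needs evidence that it holds steady, except for peaks so large that the choice is immaterial.

If 2 significantly exceeds 1.5, you have support for phenylalanine use. Otherwise the source remains undecided. A peak that survives with your enzyme but disappears with an equally productive CYP79D2 suggests a minor activity, which you can verify through oxime formation in microsomes fed just phenylalanine.

Suppression has been seen in very few cases, with strong enzymes, so the extra cross is your check on whether it occurs in stable lines. It does not supply a substitute number to deduct.

Finally, compare aliphatic and aromatic core sets before ordering or dismissing substrates, and examine chain elongation separately. Your profile belongs to this engineered plant and may differ from the enzyme's native function.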